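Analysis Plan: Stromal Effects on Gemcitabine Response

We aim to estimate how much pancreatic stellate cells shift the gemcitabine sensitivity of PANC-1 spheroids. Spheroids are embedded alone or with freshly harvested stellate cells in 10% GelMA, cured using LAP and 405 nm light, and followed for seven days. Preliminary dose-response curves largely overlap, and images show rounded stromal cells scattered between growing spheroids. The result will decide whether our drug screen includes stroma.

A hasty analysis would declare the stroma irrelevant when much of it may have died during casting. LAP and light together can kill stellate cells under conditions that spare spheroids. Radicals are the likely, though unconfirmed, cause. We will therefore establish living stroma before comparing drug responses.

The essential change is a two-hour incubation of the stellate cells in 5 mM N-acetylcysteine at 37 °C, ending at harvest. We will dilute this from a 1 M aqueous stock (163 mg/mL), neutralized to pH 7 with sodium hydroxide. Spheroids will go untreated. Three PBS washes will remove free antioxidant, which could otherwise hamper gelation.

Cells will then be detached, pelleted and taken up at one million per mL in 10% GelMA and 0.1 mg/mL LAP in complete medium. After adding spheroids, we will cure immediately, beginning with 660 mJ/cm² (5.5 mW/cm² × 120 seconds), and feed with normal medium. A pilot with and without pretreatment will identify the lowest initiator and light doses that reach our target stiffness.

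Stellate-only gels will provide quality checks. At 24 hours, we will measure ACTA2, CTGF, IL6 and LIF against monolayers to detect unintended activation, without treating similarity as proof of quiescence. At day 7, we will require branching networks on live/dead imaging. Survival will be quantified by annexin V/propidium iodide cytometry after a 30-minute digestion in 3 mg/mL collagenase. Poor survival will trigger gel-free controls comprising no treatment, light only, LAP only and the combination.

Only then will we fit dose-response curves and estimate the ratio of co-culture to monoculture IC50 across independent preparations, using a tumor-specific readout. Because protection is incomplete, stromal viability will accompany every estimate. Assays will end by day 7 and use gels of roughly 10–20 kPa, since the benefit is unestablished outside those conditions.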